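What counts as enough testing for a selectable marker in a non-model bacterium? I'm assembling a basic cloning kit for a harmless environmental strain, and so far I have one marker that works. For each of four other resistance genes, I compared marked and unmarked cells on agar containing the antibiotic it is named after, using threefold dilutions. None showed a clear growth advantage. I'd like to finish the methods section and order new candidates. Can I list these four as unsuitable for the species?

Not yet. Each result applies to one combination of gene, drug and medium. The same gene may work with a related antibiotic or in broth, and those are the most important things left to try. A useful window can also be less than twofold wide and fall between your dilutions.

1. Check that each candidate has a strong promoter and sits on a plasmid you can maintain with your proven marker. This lets you keep the gene in the cells while testing it.

2. Write down the other drugs that its product should counter. With a β-lactamase, test carbenicillin alongside ampicillin. Carbenicillin is more stable, although that doesn't guarantee better selection.

3. Give every drug its own titration, as analogues need different doses. Use 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with marked cells on one half of each plate and control cells on the other.

4. Note the lowest concentration that fully inhibits the control and the highest at which marked cells grow. Your working dose must lie within those bounds. If both disappear at the same concentration, add steps between it and the one below.

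5. Run the series again in broth, including drugs that failed on plates. You may end up isolating colonies under one condition and maintaining cultures under another.

6. Test any promising plate dose on a fresh transformation beside a no-DNA control, and confirm the plasmid in the colonies. A heavy spot can survive where single cells cannot.

7. Report each drug and medium separately. For a β-lactamase at your present stage, you could write "no selection on ampicillin agar; carbenicillin and broth not examined" and leave the overall verdict open.

If a candidate still fails, try a different gene against the same antibiotic. One tetracycline resistance gene, for example, can work in a host where others do not. Your existing marker needs none of this extra screening if it already selects cleanly.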